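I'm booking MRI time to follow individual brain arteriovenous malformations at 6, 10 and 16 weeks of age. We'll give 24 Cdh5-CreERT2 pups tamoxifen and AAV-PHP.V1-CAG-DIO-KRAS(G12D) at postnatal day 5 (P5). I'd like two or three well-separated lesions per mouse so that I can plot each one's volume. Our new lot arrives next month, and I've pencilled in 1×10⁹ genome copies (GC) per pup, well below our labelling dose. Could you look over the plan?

Lower the starting dose to 3×10⁷ GC per pup. With this vector, line and age, that gives about two malformations per brain at six weeks, and the mice reach adulthood. Your proposed 1×10⁹ GC gives dozens and shortens survival, so you would struggle to separate lesions and would lose mice between scans. It only looks small beside delivery doses such as 6×10¹⁰ GC, which with this vector kills by P20. Very little is needed, possibly because the newborn brain's endothelium is so sensitive to mutant KRAS.

1. Test the new lot in one or two litters before committing the cohort. The same nominal dose can act differently between lots. Dilute the stock serially so that 3×10⁷ GC is contained in your normal injection volume.

2. At P5, inject retro-orbitally under anaesthesia and give 100 µg tamoxifen in corn oil subcutaneously. Give controls empty vector and tamoxifen, which produces no lesions.

3. Check the pups regularly and record all deaths, including animals euthanised at humane endpoints.

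4. At P42, count lesions over the entire brain. The low dose makes true malformations with feeding arteries and draining veins, but it does not determine their location. A narrow imaging slab could miss them.

5. Look for most mice surviving with one to three lesions. Your best dose may sit a little to either side of the starting value. If brains are crowded or mice die early, try about 1×10⁷ GC. If most have no lesions, try about 1×10⁸ GC.

6. Keep pilot mice to 16 weeks. The expected count describes six-week-old animals, and you need to know that yours will last through the final session.

Book scanner time for the pilot now. Once it meets the lesion and survival targets, inject the 24 study pups with that lot at that dose.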